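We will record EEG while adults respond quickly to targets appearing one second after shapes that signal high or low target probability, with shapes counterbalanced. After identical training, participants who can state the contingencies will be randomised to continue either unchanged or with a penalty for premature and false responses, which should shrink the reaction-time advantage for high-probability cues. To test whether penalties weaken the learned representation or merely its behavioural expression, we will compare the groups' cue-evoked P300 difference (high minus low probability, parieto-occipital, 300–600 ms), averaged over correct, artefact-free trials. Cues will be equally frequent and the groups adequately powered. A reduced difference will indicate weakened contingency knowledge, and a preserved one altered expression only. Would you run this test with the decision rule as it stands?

Counterbalancing takes care of the shapes, and equal cue frequency removes a simple oddball effect. Randomising after identical training means the groups should start with the same knowledge. The window closes 400 ms before the target, so target-evoked activity can't enter it. Keeping only correct trials could select somewhat differently in the two groups, though how much depends on the error rates.

Now, the penalty is meant to make people cautious, but it also changes what each shape means for them. The low-probability cue used to say that little was likely to happen. Now it warns that a response could be costly. The P300 is sensitive to that kind of relevance, so it could grow for the low-probability cue and shrink the difference with knowledge entirely intact. Indeed, someone would need that knowledge to treat the cue as a warning.

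The high-probability cue changes too, because preparing early now risks a premature response. With a one-second interval, the slow anticipatory negativity can begin within 300–600 ms. Posterior electrodes reduce that overlap without excluding it, and they do nothing about changed relevance. So the measure can move with the very strategy it's supposed to be independent of.

Would a preserved difference be safer to read? It would show that the cues are still distinguished, but greater attention under penalty could offset a weaker representation. More participants wouldn't resolve either ambiguity.

What's needed is a measure of knowledge taken when the groups face the same stakes. An immediate return of the reaction-time advantage once penalties end would favour altered expression, although a lasting reduction could still be lingering caution.

So I wouldn't use this decision rule. I'd keep the EEG as a measure of cue processing, and judge retained knowledge from probability estimates for each shape, followed by a short, explicitly penalty-free block in both groups.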